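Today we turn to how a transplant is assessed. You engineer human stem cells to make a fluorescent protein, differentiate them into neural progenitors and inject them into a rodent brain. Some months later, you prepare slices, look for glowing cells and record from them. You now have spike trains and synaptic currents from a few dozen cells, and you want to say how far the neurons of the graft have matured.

Consider what a cell had to do to enter that dataset. It had to keep glowing. Yet transgenes can fall silent during neuronal differentiation, even in a safe harbor such as AAVS1. If the most developed neurons go dark, you will underestimate both firing and connectivity. That bias is plausible but poorly quantified, so you have to measure it in your own material.

Begin before surgery by checking that virtually all the cells fluoresce, and keep a sister culture to see whether they fade as they differentiate.

Next, find the graft by another route. STEM121 or human nuclear antigen tells you that a cell is human, MAP2 or NeuN that it is a neuron, and SOX2 or DCX that it is immature.

Now comes the central measurement. Pick out human neurons without looking at the reporter, and only then classify them as bright, dim or negative. The share bright enough to patch, animal by animal, is f. Use the protein's own light, matched to live slices, because an antibody shows you cells you would never have targeted. Then ask whether visibility falls with maturity or time. If mature cells are harder to see, your sample is biased.

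When you record, take dim cells too. Fill each with a contrasting dye, note its brightness and its position in the core or host tissue, and stain to verify that it is a human neuron.

Then do the arithmetic. If v is the proportion of visible neurons with input and u the proportion of invisible ones, the total is f × v + (1 − f) × u. Imagine that f is 0.6 and v is 0.25. With u unknown, the answer runs from 15% to 55%, even without sampling error. To narrow it, patch dark cells and confirm afterward that they were human.

Finally, state that fluorescence-guided results describe reporter-positive cells and may omit more mature neurons. Darkness alone does not prove maturity, since human neurons develop slowly, and spontaneous currents may originate within the graft itself.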